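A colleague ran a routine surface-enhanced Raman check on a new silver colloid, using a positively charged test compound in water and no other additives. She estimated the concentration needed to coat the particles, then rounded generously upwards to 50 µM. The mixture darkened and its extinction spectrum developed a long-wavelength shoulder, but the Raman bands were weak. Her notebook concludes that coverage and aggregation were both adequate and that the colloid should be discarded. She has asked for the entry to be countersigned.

The entry does not yet justify discarding the colloid. The test compound was also the aggregating agent, so a generous dose may have produced poorly enhancing aggregates. With berberine on hydroxylamine-reduced silver, 10-100 µM gives only a fraction of the signal available at the sharp optimum near 1 µM, although 0.1 µM gives none.

Neither of her checks excludes this. A coating estimate depends on a poorly known particle concentration and can be out by more than the width of the peak. Darkening and a shoulder show only that some aggregates exist, which is also true after an overdose. The useful guide is how strong the aggregate band becomes, near 700 nm for berberine.

She should retry with less compound in fresh colloid. As the optimum is not established for every system, she should cover 0.1, 1, 10 and 100 µM and then fill in around the best. For mixtures of equal age, she should compare one resolved Raman band's area alongside the aggregate extinction. Rejection is reasonable only if the signal remains poor at its best concentration.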